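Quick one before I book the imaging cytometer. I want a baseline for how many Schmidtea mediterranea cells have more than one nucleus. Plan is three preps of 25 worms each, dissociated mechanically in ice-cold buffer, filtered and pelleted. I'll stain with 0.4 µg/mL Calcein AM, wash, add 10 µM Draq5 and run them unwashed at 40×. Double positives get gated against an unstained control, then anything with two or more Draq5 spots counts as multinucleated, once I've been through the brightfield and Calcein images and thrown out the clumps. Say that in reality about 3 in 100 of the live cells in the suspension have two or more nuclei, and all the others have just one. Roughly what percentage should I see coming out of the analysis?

You should see roughly 3%, perhaps a little less.

Your Calcein and Draq5 gate selects live, nucleated cells, which is the same population your 3 in 100 refers to. The main source of false positives is cells stuck together, and you are removing those by eye.

I did wonder whether Draq5 could make one nucleus look like several spots, but that would require bright patches separated by nearly dark gaps. At 10 µM, an ordinary working concentration, it stains DNA throughout the nucleus, and it is normally run unwashed. At 40×, a single nucleus should appear as one connected object with some texture. Late mitotic cells or dying cells with fragmented nuclei could give two spots, but both should be scarce among fresh, Calcein-positive cells.

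Any slight shortfall would come from nuclei overlapping in the image or a real multinucleated cell being rejected as a clump. With 10,000 gated cells per prep, you would expect about 300, with counting error of roughly 0.2 percentage points. Go ahead and book it.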